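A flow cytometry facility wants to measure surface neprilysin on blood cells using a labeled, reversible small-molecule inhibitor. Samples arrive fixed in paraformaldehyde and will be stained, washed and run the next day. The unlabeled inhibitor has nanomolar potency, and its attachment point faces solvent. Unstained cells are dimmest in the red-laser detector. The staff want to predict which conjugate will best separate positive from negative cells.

Specific fluorescence comes from occupied enzyme. At equilibrium, Kd = c × free sites/bound sites, where c is free probe concentration. Rearranging gives a bound fraction of c/(c + Kd). For N accessible sites, brightness b and a fraction r surviving washing:

Signal = N × b × r × c/(c + Kd).

Picking the quietest detector assumes that Kd is independent of the dye. But a dye as large as the inhibitor is part of the ligand, even on an exposed linker, and can shift Kd a hundredfold. At c = 100 nM, hypothetical Kd values of 5 and 500 nM give 95% and 17% occupancy. Weak binding often lowers r too. A large N can conceal both losses, so staining live overexpressing cells does not establish success in fixed blood.

Therefore, select for binding before background. Try the sulfonated rhodamine Alexa488 ahead of the cyanine Alexa647. Because this preference has narrow support from BACE1, assay the conjugate beside its parent. Then compare fixed and unfixed samples, requiring that preincubation with about 2 µM unlabeled inhibitor removes the signal.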